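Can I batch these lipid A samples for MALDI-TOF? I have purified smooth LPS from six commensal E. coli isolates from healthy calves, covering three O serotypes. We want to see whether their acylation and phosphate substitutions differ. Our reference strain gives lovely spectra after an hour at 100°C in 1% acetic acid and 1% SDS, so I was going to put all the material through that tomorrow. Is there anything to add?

Hold most of it back and allow another day or two to check cleavage. A recipe that suits several strains can fail on another of the same species, which may need something like four times the acid, SDS and time. Your spectra would not warn you. Intact LPS is almost invisible, so a small, possibly atypical released fraction can look excellent.

1. Put a little of each isolate through your usual treatment, with the reference strain alongside.
2. Load equal amounts of treated and untreated LPS on SDS-PAGE, add a tenfold dilution of the untreated sample, and silver-stain. Cleavage erases the O-antigen ladder. Anything fainter than the diluted lane indicates roughly 90% cleavage or better. This is the step that matters most.
3. Where a ladder survives, try 2% acetic acid with 2% SDS, followed by 4% of both if necessary. At each strength, hold at 100°C for about four hours and remove a gel sample every hour.
4. Treat each main sample with the mildest conditions that erased its ladder. Isolates that passed at once should keep the original recipe, since overhydrolysis degrades lipid A.
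5. For any isolate that needed more, hydrolyze a separate LPS preparation another way, such as in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours. The two spectra should agree closely.
6. Before interpreting differences, look for loss of phosphate (80 Da), aminoarabinose (131 Da) and acyl chains. Two acid treatments can share an artifact, so also compare your reference under the usual and stronger conditions. State each isolate's conditions when you publish.

The evidence for resistance is limited, and differences in the core are only its suspected cause. An unfamiliar serotype is a reason for caution but may cleave perfectly well, so let the gel decide for all six.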